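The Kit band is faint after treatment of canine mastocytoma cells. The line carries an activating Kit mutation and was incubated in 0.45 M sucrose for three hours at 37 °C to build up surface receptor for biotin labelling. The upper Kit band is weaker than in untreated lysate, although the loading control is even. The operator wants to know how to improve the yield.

Suspect degradation. Sucrose closes the clathrin route, which can push active Kit into raft-dependent uptake and faster destruction. Close both routes by adding 50 µM Pitstop 2 and 1 µg/mL fresh filipin together for the whole three hours. Before labelling, require both plasma membrane staining and a mature band (about 160 kDa) that matches vehicle after correction for loading. Experience differs among laboratories, and rescue is not established in dog cells, so first compare vehicle, each drug separately and the pair.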